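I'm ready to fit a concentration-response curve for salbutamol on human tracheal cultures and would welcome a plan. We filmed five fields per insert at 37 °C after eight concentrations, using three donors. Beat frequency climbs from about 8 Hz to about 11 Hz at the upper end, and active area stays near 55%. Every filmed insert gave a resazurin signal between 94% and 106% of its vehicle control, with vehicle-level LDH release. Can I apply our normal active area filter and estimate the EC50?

Yes, your normal filter is suitable. Faster beating at high doses becomes suspect when those doses may have killed the culture. Dead tissue can still generate pixel fluctuations that the software reports as both area and frequency, so the two can mislead together. Your resazurin and LDH readings come from the filmed inserts and agree that the tissue survived throughout the series. You can read the increase as stimulation, which is expected from a beta-2 agonist.

Keep the fields whose active area clears your established noise floor, and view the clips to confirm beating. Average the accepted fields within each insert, because five views of one culture are not five independent replicates. Express each insert's frequency relative to the vehicle mean for its donor and run.

Then fit a four-parameter logistic curve against log concentration for each donor. Check that the upper plateau is covered by your data and that the residuals show no trend. Report the maximum increase and the geometric mean EC50, with the three donor estimates alongside.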